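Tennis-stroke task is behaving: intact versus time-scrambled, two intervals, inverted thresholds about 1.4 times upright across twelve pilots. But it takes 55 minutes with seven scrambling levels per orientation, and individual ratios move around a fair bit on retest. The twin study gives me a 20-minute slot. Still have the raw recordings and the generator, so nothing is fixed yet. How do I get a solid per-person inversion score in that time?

I'd go adaptive, but also try to enlarge the effect before the twins arrive. A ratio of 1.4 is only 0.15 log units, so if each threshold has an error of 0.07, their difference has an error of 0.10. Shortening alone will probably leave you with a noisy score.

Check what your generator shifts. Shifting whole limbs can dilute the effect, probably because both alternatives still look human and suffer equally from inversion. If yours does, desynchronise the joints within each limb: draw three time offsets and assign them to every limb's three joints in a fresh random order. That may bring the ratio nearer two, but it's uncertain for tennis strokes, so pilot both schemes. If joints already shift independently, expect little gain.

Avoid wraparound jumps, which are visible either way up. Split your pilot data by clip and favour strokes with the largest inversion cost. Use different recordings and viewpoints in the two intervals to discourage dot-by-dot comparison.

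Run one QUEST+ or Psi track per orientation, with slopes taken from the pilots and lapses fixed near 2%. At five seconds a trial, 90 trials each takes 15 minutes, leaving room for practice, catch trials and a break. Alternate short blocks, keeping clips and block order the same for everyone, and score the log threshold ratio.

Retest that version on about 30 new people a week apart, aiming for reliability of 0.7 or better, because a larger mean effect only helps if people differ consistently. If it falls short, ask for a second session, or make upright threshold your main measure and estimate inversion in a bivariate twin model of both thresholds.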